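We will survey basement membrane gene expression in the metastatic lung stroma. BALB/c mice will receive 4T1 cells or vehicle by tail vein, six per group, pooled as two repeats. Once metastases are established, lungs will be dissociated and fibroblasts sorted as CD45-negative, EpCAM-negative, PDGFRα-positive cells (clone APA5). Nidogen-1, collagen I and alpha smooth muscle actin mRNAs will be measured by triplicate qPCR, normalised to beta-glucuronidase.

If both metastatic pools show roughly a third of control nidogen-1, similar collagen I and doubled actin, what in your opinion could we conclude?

The obvious reading is that fibroblasts in metastatic lungs express less nidogen-1 while becoming more myofibroblast-like, with little change in collagen I.

Could tumour cells have entered the sort and diluted the nidogen-1 signal? They would have to be both EpCAM-negative and PDGFRα-positive, whereas 4T1 is a carcinoma line that largely expresses EpCAM. A few cells that have become mesenchymal might pass, but a few would not be enough. Even if they made no nidogen-1, they would need to supply roughly two-thirds of the beta-glucuronidase signal to produce this fall. That would also drag down collagen I, which fibroblasts express far more strongly, unless the fibroblasts happened to raise it about threefold in compensation. Heavy contamination therefore fits both the gating and the results poorly.

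The first reading holds. PDGFRα-positive fibroblasts from metastatic lungs have roughly threefold less nidogen-1 mRNA, alongside an actin rise consistent with activation. With two pools per group, the fold changes are approximate, but the agreement between repeats supports a selective reduction.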